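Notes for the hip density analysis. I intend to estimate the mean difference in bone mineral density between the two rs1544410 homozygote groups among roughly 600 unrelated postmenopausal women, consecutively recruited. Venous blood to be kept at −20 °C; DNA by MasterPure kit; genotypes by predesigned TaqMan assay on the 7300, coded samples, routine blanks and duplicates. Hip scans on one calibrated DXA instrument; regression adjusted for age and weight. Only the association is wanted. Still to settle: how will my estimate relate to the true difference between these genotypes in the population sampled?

Let's follow the DNA from the arm to the genotype call. While the blood waits, and then freezes at −20 °C, white cells die and rupture, and some DNA breaks. The base at rs1544410 stays the same, though, and we need only a short intact stretch to amplify it. The extraction washes away haem and protein, so the molecule reaches the plate still carrying the information we want.

Next it meets two probes competing for a single-base difference. Could we put women in the wrong groups? A weak or inhibited sample usually falls outside the clusters and goes uncalled. Moving a woman from one homozygote group to the other requires the wrong probe to light up while the right one stays dark, which essentially takes a sample swap. A heterozygote losing one allele's signal is more conceivable, but is uncommon with ample blood DNA, and our blanks and duplicates would expose contamination or unstable calls.

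Let's size that up. If 1% of each homozygote group were really heterozygotes with intermediate density, we would lose roughly 1% of the difference. Losing a fifth would take about 20% misassignment, far beyond a working assay. Because samples are coded, errors should also be unrelated to bone density.

So we should expect an essentially unbiased estimate of the age- and weight-adjusted difference in the population sampled, with sampling error as the main departure. Assuming roughly 90 and 230 homozygotes and a residual standard deviation of 0.11 g/cm², our 95% interval would be about ±0.03 g/cm². The plan stands as written.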